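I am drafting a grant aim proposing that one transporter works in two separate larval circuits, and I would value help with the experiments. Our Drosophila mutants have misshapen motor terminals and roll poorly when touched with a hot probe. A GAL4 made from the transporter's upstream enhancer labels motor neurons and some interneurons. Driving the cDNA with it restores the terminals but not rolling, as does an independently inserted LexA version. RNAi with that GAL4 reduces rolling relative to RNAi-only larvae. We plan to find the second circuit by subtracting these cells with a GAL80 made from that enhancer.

Make the second circuit conditional on a preliminary experiment, because your data also fit a single set of cells. The upstream fragment might itself impair rolling. That would conceal behavioral rescue with both activators, leave the terminals free to recover, and make the RNAi look effective. Your GAL80 would then bring the same defect into the whole screen.

I would organize the aim in this order.

1. Establish whether the tools affect rolling. Test larvae with an intact transporter gene and only the GAL4, or only the LexA, at the dosage used for rescue. Use matched larvae without a driver as the reference, and score terminals and rolling independently. Get this result before you submit.

2. Identify the source of any defect. If it appears with both constructs, their common enhancer is the main suspect. Add a line with different regulatory DNA in the same backbone and site.

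3. Reassess the existing data against driver-only larvae. Where those larvae already roll badly, incomplete rescue is no evidence for another circuit, and the comparison with RNAi-only larvae overstates the knockdown.

4. Retest the original neurons by an independent route. Select a restricted driver from an unrelated gene, show by intersectional labeling that it reaches them, and show that it has no effect alone. Then use your existing cDNA and RNAi in larvae with no transgenic copy of the upstream fragment. Complete rescue and a matching knockdown defect would place the function within that driver's pattern. Map transporter expression there before assigning it to the shared neurons.

5. Build the GAL80 for behavioral work only if the fragment proves harmless. A search for further cells is then justified, with timing, dose, isoform and background listed as alternatives.

In the proposal, present interference as a possibility with little precedent and unknown frequency. Competition for transcription factors could explain it, but that idea is untested.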